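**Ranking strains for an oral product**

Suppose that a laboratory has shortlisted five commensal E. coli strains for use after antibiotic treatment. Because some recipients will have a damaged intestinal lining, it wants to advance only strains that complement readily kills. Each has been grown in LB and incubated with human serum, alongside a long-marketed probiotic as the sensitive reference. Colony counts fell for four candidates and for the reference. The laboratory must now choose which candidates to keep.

The choice requires a second set of cultures. Bacteria carry the effects of their growth medium into serum, and some that die after LB will replicate after glucose minimal medium. The shift differs among strains, so no correction factor can rescue the ranking. Even the marketed reference may lose its sensitivity.

Raise every candidate and control from washed starters in both LB and M9 with 0.4% glucose, supplementing only where a strain requires it. Match growth phases, wash twice, and adjust to about 10⁶ CFU/mL. Promptly combine one volume of cells with nine volumes of normal or heat-inactivated serum, and plate at zero, one and three hours.

Divide each later count by its starting count. Rank each strain by its highest ratio in normal serum, whichever medium produced it. A ratio above one flags a hazard, although it does not prove disease.

Where feasible, confirm the finalists using uncultured cells from the feces of mice carrying only that strain. Gut-derived cells seem closer to minimal-medium cultures, though support comes from few strains in mice without competing microbes.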